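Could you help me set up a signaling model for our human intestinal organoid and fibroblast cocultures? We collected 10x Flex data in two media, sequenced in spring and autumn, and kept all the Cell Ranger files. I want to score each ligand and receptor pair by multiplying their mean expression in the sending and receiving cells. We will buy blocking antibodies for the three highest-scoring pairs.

Your scores compare different genes, so begin by examining how each gene was counted. A Flex total usually combines three probe pairs whose yields can span more than two orders of magnitude. Often only one or two contribute much. A ligand with one productive probe could read about a third as high as an equally abundant ligand with three, and multiplying by the receptor value can compound the distortion.

**First, examine the probes.** Subset the raw probe-by-barcode matrices to real cells and combine both media, so that neither is favored. Obtain a mean for every probe without excluding zeros. Then compute r = probe mean / top probe mean for the same gene. For your candidates, also plot each mean divided by the gene's summed means to see who supplies the counts. Flag faint genes, whose ratios will be noisy.

**Second, choose one probe list.** View the distribution of r and keep probes at or above 0.2. Tally what remains. Something like two-thirds is a loose guide, though your data may differ. Use this list for spring and autumn alike, or the filtering itself could introduce batch differences.

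**Third, rebuild the inputs.** For each cell, set gene value = total retained counts / number of retained probes. Normalize, then calculate your pair scores.

**Fourth, check the biology.** The main probe for each leading ligand and receptor should appear in the cell types you expect, because its strength could come from off-target binding. Examine excluded probes in scarce populations, such as enteroendocrine cells, before giving them up.

**Finally, test the shortlist.** Rescore at cutoffs of 0.1 and 0.3 and with ordinary sums. Filtered averages have not been established as more accurate and are not absolute transcript numbers, so prioritize pairs that rank well throughout. Retain the integer sums for count-based tests of individual genes between media.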